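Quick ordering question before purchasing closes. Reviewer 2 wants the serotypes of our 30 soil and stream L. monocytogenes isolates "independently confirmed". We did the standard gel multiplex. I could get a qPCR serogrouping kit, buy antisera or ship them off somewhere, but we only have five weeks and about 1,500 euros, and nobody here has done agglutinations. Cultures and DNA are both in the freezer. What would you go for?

I'd ship the cultures to a Listeria reference laboratory for conventional serotyping. It tests the antigens, so it's independent of your PCR, whereas qPCR largely repeats it and agglutination takes practice. Ask today for a quote and results within three weeks, confirm they actually use full O and H antisera, and revive the cultures now.

- If all 30 cost too much, send 10 to 15 covering every serogroup and any ambiguous results, with the editor's agreement. Prioritise 1/2b calls, since some 4b and 1/2a strains from water give those bands after losing or gaining marker genes.
- If nobody can meet the deadline, send DNA for sequencing. Ask for serotypes inferred from core-genome relatives, as software serogrouping just repeats your PCR. You'd gain sequence types too, though the budget may only cover a subset.

Check the shipping requirements, as cultures usually travel as UN3373. In the manuscript, call your multiplex results "PCR serogroups", since that wording may be the reviewer's real objection.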